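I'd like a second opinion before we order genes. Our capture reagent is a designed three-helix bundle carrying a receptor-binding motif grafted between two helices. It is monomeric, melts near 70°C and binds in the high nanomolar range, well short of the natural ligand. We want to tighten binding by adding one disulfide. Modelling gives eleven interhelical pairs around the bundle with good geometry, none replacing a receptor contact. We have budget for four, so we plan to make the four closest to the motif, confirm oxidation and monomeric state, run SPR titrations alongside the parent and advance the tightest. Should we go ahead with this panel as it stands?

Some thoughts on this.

I would start with what a disulfide could buy you. A bundle melting near 70°C should already be almost entirely folded at assay temperature, so extra global stability will add little. Any gain must come mainly from shifting the folded protein toward the shape the receptor prefers.

Could you see an apparent gain without that? Disulfide-linked dimers could give avidity in SPR, but your oxidation and monomer checks largely cover this. Direct loss of a binding side chain is also unlikely, since none of the pairs replaces a contact.

The harder problem is missing a gain that is available. Crosslinks beside the motif are sensible if it is simply too floppy. But weak binding could equally mean that the scaffold holds it at slightly the wrong spacing or angle, so that it has to adjust on binding. Good modelled geometry says that a disulfide fits your model of the bundle, without showing that it favours the bound shape. A nearby crosslink could then lock in the mismatch or add strain, while still giving an oxidized, monomeric, more stable protein. Your four closest pairs probably constrain much the same motion, so they could all fail together, and you might wrongly abandon the approach.

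Because helices are fairly stiff, a crosslink farther away can alter their packing and register while leaving the motif room to settle. I cannot predict that a distant pair will win, but distance alone seems too weak a guide to stake all four genes on it.

I would change the panel before ordering. Keep the two best nearby pairs, and add one from the middle of the bundle and one from the far end, covering different helix pairings where possible. Then run your checks and SPR as planned. I am moderately confident that this improves your odds at the same cost.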